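When does a blank stop being blank? In assays of bacteria that capture harmless virus particles, particles lacking the targeted protein serve as background. They stick to the bacteria anyway, probably through sugars, so subtracting them understates capture.

Psychologists inducing feelings of detachment meet something similar with a neutral nature video. Watched alone in dim light, it produces some detachment itself and makes the induction look weak. Each reference supplies part of the response being sought.

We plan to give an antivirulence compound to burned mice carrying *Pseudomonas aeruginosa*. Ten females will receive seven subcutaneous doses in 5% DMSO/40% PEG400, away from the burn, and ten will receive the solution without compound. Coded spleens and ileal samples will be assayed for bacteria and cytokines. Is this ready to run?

The only reference is itself a substantial exposure, and any benefit it confers disappears from the comparison. Like the sticky particles and the video, the solvent pushes in the treatment's direction, so the compound may be wrongly judged weak.

At this strength PEG400 halts *P. aeruginosa* growth, and the mixture can reduce spleen counts and inflammation from a distant injection site. A matched control cannot restore disease that the solvent has removed. Select for inactivity first, starting with 10–20% w/v aqueous sulfobutylether-β-cyclodextrin. Check it in growth curves and against saline in infected mice, using all seven doses. Proceed if any shift is small beside the expected benefit, retaining both control groups.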